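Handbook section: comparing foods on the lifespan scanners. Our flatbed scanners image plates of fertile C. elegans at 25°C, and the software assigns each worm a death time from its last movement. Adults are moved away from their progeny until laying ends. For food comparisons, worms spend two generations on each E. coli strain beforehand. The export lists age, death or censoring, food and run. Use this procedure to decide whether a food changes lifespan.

1. Before scanning, record the generalized Wilcoxon test as primary. At 25°C, food mainly changes mortality before about adult day 10. Curves then converge or cross, so logrank, which weights all death times equally, can miss a mean difference of roughly 15%.

2. Pilot the timing and verify early deaths by eye, because the evidence for this pattern is narrow and your setup may differ.

3. Include every food in every run, so that comparisons share conditions.

4. For each food and the control, run `survdiff(Surv(age, dead) ~ food + strata(run), data = pair, rho = 1)` in R's survival package. This emphasizes early deaths. Correct for multiple comparisons.

5. Also report logrank (`rho = 0`), which better detects proportional or later effects. Never pick the smaller p-value, since that inflates false positives.

6. Give the Kaplan-Meier mean difference, its confidence interval and the age at 75% mortality. Neither a logrank p-value nor a hazard ratio limits how many days were gained.

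7. Bin deaths by day and plot −ln(1 − deaths/number at risk), averaged over ideally five or more runs, on a log axis. A recurring early gap that closes supports reduced early mortality, without demonstrating slower aging.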